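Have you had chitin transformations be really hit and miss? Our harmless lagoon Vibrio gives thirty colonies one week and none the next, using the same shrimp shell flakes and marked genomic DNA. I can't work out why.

Chitin transformations are notoriously variable, and thirty colonies is close enough to the detection limit that a modest dip gives none. I'd check these in order:

1. Flakes vary, even within a bag. Weigh equal portions or switch to chitin powder.
2. Culture state drifts. Start from frozen stock, wash away rich medium, and fix the density, temperature and time on chitin.
3. DNA degrades. Use single-use aliquots, about 2 µg per tube.
4. Transformants stay attached. Vortex hard before plating, and plate everything.

Compare flakes and powder in triplicate using one culture and DNA aliquot, scoring transformants per viable cell. Scatter only among flake tubes implicates the chitin, while agreement within runs but differences between weeks suggests the culture or DNA. If it stays erratic, inducible tfoX bypasses chitin.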